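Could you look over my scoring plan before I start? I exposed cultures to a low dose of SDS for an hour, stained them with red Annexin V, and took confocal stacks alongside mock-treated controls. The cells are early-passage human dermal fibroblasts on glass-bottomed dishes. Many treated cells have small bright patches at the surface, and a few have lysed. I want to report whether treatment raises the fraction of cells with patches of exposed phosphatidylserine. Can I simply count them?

Most people would count cells with at least one patch and compare treated with mock dishes, and that is right here. It misleads in budding yeast, where normal bud scars expose phosphatidylserine, so patches on Calcofluor-stained rings must be excluded and those on chitin spots kept. Your cells are human fibroblasts, which have no bud scars. Calculate 100 × (cells with any patch) / (cells scored), using one threshold throughout, and tally lysed or uniformly stained cells separately. Compare independent replicates, with your mock dishes supplying the background.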